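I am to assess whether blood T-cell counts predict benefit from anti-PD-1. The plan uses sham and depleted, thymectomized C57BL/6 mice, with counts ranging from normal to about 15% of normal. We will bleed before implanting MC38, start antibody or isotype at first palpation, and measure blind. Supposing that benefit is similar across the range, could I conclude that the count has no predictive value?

I would be varying the supply widely while testing it against a single, light demand. Whenever the lowest supply still meets the demand, the outcome stays flat, however steeply it might fall under a heavier load.

Here the load is a tiny immunogenic tumor, for which even my lowest counts may suffice. I could discard a useful marker because anti-PD-1 alone, given this early, can work in severely lymphopenic mice. My conclusion would cover just-palpable MC38 and nothing else.

To say more, I need a pilot in both hosts at several starting volumes, including 100–200 mm³, where reports of response in normal mice conflict. If larger tumors resist treatment even in my shams, I'll try chemoradiotherapy at 100–150 mm³: 12 Gy locally plus 4 mg/kg cisplatin on day 0, then 10 mg/kg antibody or isotype on days 2, 5 and 8. That can restore benefit in shams while leaving severely depleted mice without it. I'll check that it does here before judging the marker, and report every setting tested.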